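Is the molecule that enters an assay still the one you meant to study? A protein synthesised in red blood cell precursor lysate can be phosphorylated by that lysate. In a later degradation assay it reaches a protected, heavily phosphorylated state sooner, so too little appears degradable. Comparing it with a dephosphorylated portion exposes the bias.

More generally, a preparation medium has chemistry of its own. It can shift material between related forms, making one read low and another high.

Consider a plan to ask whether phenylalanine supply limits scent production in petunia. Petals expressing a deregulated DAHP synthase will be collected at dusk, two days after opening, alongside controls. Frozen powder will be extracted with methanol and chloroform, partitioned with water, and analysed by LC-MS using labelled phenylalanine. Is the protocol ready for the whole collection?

The unbuffered extract, like the lysate, may advance molecules along their pathway before measurement. Arogenate corresponds to the protein, and phenylalanine to its modified form. Mild acidity drives this conversion, inflating phenylalanine up to sixfold in arogenate-rich Arabidopsis leaves. If these petals also accumulate arogenate, high phenylalanine with unchanged scent could wrongly suggest that supply is ample. The labelled standard corrects only for losses.

Phosphates can be removed afterwards, but this reaction must be prevented, so run a pilot first. Process one aliquot as planned. Partition another with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry its upper phase, and resuspend in 80% methanol containing 1 mM NaOH. Analyse both by zwitterionic HILIC, since arogenate reaching the spectrometer also yields phenylalanine ions. If water raises phenylalanine at the expense of arogenate, use the alkaline procedure for every flower.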